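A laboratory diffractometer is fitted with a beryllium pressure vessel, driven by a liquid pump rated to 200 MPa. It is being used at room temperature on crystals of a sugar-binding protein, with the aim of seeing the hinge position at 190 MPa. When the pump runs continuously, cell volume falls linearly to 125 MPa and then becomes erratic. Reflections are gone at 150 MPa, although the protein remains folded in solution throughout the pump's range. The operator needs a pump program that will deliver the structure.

Begin with what makes a reflection. Unit cells scatter in phase only while they remain in register. Random displacements with mean square u² along the scattering direction reduce intensity at spacing d by exp(−4π²u²/d²), so fine detail disappears first.

Now suppose pressure favors a second conformer with different contacts. If a fraction f of molecules switches independently, the fraction of mismatched neighbor pairs is 2f(1 − f), reaching one-half midway. Mismatches displace molecules, u² grows, and reflections fade. Cooperative switching avoids this, but is thought to be slow. Continuous pumping can therefore destroy order before equilibration at the target begins. Nothing in this argument depends on whether a pump or diamond anvils supply the pressure.

This suggests putting the long wait before the transition, while the lattice is intact:

1. Stabilize crystals in the pressurizing liquid, and solve an ambient structure in it to separate solvent effects from pressure effects.
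2. Take the failure pressure from a sacrificed crystal, since packing makes solution values unreliable. Here it is 150 MPa.
3. Set P_hold ≈ (2/3)P_fail, giving 100 MPa, which lies within the linear region.
4. Keep a fresh crystal there for 12–16 hours, even if its reflections weaken.
5. Verify the pressure and step up to 190 MPa. Up to 50 MPa every 5–10 minutes is a plausible, unproven rate.
6. Measure once the gauge and unit cell are steady. Look for a break in volume against pressure, in either direction, as evidence of the transition.

The mechanism is a proposal, and it does not fix the numbers. The two-thirds factor and overnight duration rest on one protein, and whether very slow pumping could substitute is unsettled. Test the program by seeing whether reflections now survive beyond 150 MPa. If they do not, extend the wait or move P_hold with a new crystal. No schedule is likely to rescue a conformer that the packing cannot accommodate.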